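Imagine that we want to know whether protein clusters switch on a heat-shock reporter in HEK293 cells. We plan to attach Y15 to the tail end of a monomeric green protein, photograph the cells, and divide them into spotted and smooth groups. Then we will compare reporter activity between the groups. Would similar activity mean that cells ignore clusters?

It would not, because we haven't established which cells contain clusters. A fluorescent protein with Y15 last assembles weakly, so we might barely apply the stimulus. And a tagged monomer can cluster while looking perfectly smooth, so our negative group could be positive. We know these effects from superfolder GFP and Azami-Green respectively, which is good reason to verify our own cargo.

So put all fifteen residues first, then a short glycine linker, the protein and HA. Make the comparison groups from untagged protein and a tag broken by a central proline.

Now measure polarized emission along with your pictures. Take untransfected background off each channel, and multiply the perpendicular signal by the detector correction. Anisotropy is parallel minus perpendicular, divided by parallel plus twice perpendicular. Close neighbors trade energy and push it down, so a smooth cell with low anisotropy holds small clusters. Confirm that by co-precipitating two differently labeled fusions. To test visible granules too, add a group with a tagged tetrameric scaffold.

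We will compare reporter activity between verified clustered cells and controls at similar expression.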